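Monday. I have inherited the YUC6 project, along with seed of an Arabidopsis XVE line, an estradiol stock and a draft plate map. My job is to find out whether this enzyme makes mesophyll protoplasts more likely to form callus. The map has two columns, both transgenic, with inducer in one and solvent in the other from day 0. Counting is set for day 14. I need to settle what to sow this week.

What would the solvent column actually tell me? I can only call it "off" if the promoter is silent, and a trickle of an auxin enzyme could be enough to boost callus. Relative to wild type, my ratio would be the induced effect divided by the leak's effect. If both helped equally, I would get one and wrongly drop the gene.

So I must sow wild type too, isolate it the same morning and match the plating density. Each genotype gets an untreated well, then solvent and 0.1, 1 and 5 µM estradiol, with DMSO held at 0.1%. My main test will be line against wild type in each condition, especially those without inducer.

I also doubt that day 0 is best. I'll watch for first divisions and treat a second set just beforehand, probably on day 4. Support for that day is slim, so I'll keep both times.

I'll run three isolations as blocks and correct for multiple tests. Any advantage without estradiol will need RT-qPCR and another insertion line before I credit YUC6.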